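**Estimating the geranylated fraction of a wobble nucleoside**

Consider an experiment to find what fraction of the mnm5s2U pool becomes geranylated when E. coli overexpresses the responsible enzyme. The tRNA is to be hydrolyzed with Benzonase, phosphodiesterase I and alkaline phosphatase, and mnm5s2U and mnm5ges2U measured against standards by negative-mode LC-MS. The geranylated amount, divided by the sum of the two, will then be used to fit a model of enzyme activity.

Before forming the ratio, look for each nucleoside in all three of its digestion forms. Besides the free compound, the digest contains a few percent as dinucleotide and an unknown proportion as a +154 Da product. Ordinary calibration omits both, and the omissions cannot be assumed to cancel.

Search an entire full-scan chromatogram at m/z 302.082, 456.1 and 608.107 for mnm5s2U, and at 438.207, 592.2 and 744.232 for mnm5ges2U. Begin with ±0.2 around 456.1 and 592.2. Require appropriate isotope patterns, modified-base fragments and absence from an enzyme-only blank.

Where the additional forms matter, the first approach to try is to divide each area by its own response factor and sum for each nucleoside. Assuming equal responses makes these totals semiquantitative. Check their stability against enzyme dose and time, and measure recovery from known amounts of modified oligonucleotides. Poor recovery calls for validating another hydrolysis.

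A ratio of lower bounds is not itself a lower bound. Report the two free amounts as minima, and fit the model only after the other forms prove negligible or are accounted for.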